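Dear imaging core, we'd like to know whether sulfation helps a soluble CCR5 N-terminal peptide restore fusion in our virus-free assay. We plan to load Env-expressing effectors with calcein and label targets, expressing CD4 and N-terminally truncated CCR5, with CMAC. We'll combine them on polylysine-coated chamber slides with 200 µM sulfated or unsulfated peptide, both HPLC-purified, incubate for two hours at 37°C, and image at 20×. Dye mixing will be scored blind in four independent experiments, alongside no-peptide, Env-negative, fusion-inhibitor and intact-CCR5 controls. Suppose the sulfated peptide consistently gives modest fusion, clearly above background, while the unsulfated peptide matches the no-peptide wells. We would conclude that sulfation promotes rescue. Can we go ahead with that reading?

The proposed reading rests on two peptides that should differ only in sulfation, so it matters whether anything else could favour dye mixing in the sulfated wells.

One candidate is the polylysine coating, which should bind the more negatively charged peptide more strongly. However, 200 µM in roughly 200 µL supplies about 40 nmol, whereas a coated chamber would hold roughly a nanomole or less. Depletion should therefore be small and would work against rescue. Altered adhesion could change how often cells touch, but contact alone does not mix their cytoplasm.

Preparation differences are another possibility. Tyrosine sulfate is acid-labile, so some could be lost during purification, but that would weaken the contrast. HPLC purification makes an active contaminant unlikely, and modest differences in counterion or net peptide content would poorly explain clear activity with one peptide and none with the other.

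False dye mixing also deserves thought, since calcein can leak and overlapping cells can look double-labelled at 20×. Released calcein does not readily enter intact cells, and CMAC is largely retained through reaction with thiols. The Env-negative and fusion-inhibitor controls measure overlap and transfer unrelated to Env-driven fusion, while the no-peptide wells capture residual activity of the truncated receptor. Intact CCR5 shows that the effectors are competent.

Finally, sulfate might act partly through added charge instead of precise recognition by gp120. That would matter for a claim about binding specificity, but the stated conclusion makes no such claim. Modest rescue at a high concentration is also plausible for a fragment that has lost its tether to the receptor.

None of these risks is likely to produce the described pattern. Provided the listed controls behave as expected, go ahead as planned, with reasonably high confidence that sulfation promotes rescue in this assay at the concentration tested.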